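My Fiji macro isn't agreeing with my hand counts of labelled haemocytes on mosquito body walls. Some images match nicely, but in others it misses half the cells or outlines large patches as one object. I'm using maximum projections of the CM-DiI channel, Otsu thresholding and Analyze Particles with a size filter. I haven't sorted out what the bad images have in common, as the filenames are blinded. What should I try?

My best bet is Otsu, which picks a different cutoff for each image. A few bright objects push it above the dim cells, while broad background can pull it down until patches merge.

To check without unblinding, take five good and five bad images, log their thresholds, and overlay the masks before size filtering.

1. If dim cells are absent or background is selected, fix the segmentation. Try Subtract Background with a radius of two to three cell diameters and a Gaussian blur of about one pixel. Then use one fixed threshold if acquisition settings matched, or Auto Local Threshold (Phansalkar, on 8-bit images) if brightness varies.
2. If touching cells merge, add Watershed or count with Find Maxima. Your upper size limit may be discarding whole clusters.
3. If cells are masked properly but go uncounted, loosen the size and circularity limits and check that all images have the same calibration.
4. If patches appear mainly after projection, use only the slices containing haemocytes, since cuticle and fat body add background.
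5. If the patches are fibrous and in or near the thorax or first abdominal segment, suspect flight muscle torn during dissection. It takes up CM-DiI and hides cells from hand counts too, so in future image that region through the cuticle before dissecting.

If you have a nuclear channel, counting nuclei surrounded by DiI handles clusters better. Failing that, train ilastik or Cellpose, or hand count the clusters.

Freeze the settings and validate on fresh images, then check after unblinding that the errors are similar across groups.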